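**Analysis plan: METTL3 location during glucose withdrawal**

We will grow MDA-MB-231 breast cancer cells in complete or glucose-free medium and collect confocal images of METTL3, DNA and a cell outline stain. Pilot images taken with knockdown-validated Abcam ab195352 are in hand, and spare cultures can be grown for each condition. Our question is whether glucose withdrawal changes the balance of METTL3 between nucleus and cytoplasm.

**Antibody.** All localization imaging will use Proteintech 15073-1-AP. This choice matters most. Although ab195352 is specific and recognizes both pools on denaturing blots, it yields little or no cytoplasmic immunofluorescence. It would inflate our ratios and could conceal a real shift. No correction factor exists, so the pilot images will be excluded from this analysis.

**Dilution.** We will select the dilution giving the clearest separation between control and METTL3-depleted cells in each compartment, so that diffuse background is not counted as protein.

**Positive control.** Additional cultures will receive 5 mM aspirin plus 3 mM nicotinamide for 24 hours, which can shift METTL3 into the cytoplasm of breast cancer cells. Quantification will begin only after staining detects that pool.

**Independent readouts.** For every condition, we will blot whole-cell, nuclear and cytoplasmic lysates for METTL3, with lamin B1 and tubulin as purity markers. If feasible, we will express tagged METTL3 in depleted cells and require anti-tag and anti-METTL3 staining to show the same shift under our fixation conditions.

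**Calculation.** Each cell's ratio will be (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). We will also present the two corrected intensities individually.

**Interpretation.** We will claim redistribution only if microscopy and fractionation point the same way, without requiring equal ratios. Flat cytoplasmic staining alongside a gain in clean cytoplasmic fractions will prompt a review of the antibody. So will nuclear dimming without cytoplasmic gain when total protein is unchanged.

**Fallback.** If 15073-1-AP is unavailable, we will measure distribution by blotting fractions, for which ab195352 remains suitable.

**Limits.** The antibody choice relies on consistent evidence from just one laboratory. Epitope masking is an unproven explanation, and we will not assume that different fixation or antigen retrieval restores detection. Any new lot or cell line will be validated afresh.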